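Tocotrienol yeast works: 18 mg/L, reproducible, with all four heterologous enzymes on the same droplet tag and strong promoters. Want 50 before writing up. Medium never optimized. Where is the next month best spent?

I'd spend it mostly on medium and feeding, while building a few strains with fewer droplet tags. Roughly threefold is plausible from an unoptimised culture, especially if your final biomass is low, and it keeps the strain you have already characterised.

Use the first few days to run a time course out to 120 hours, measuring dry weight, tocotrienols, homogentisate, geranylgeraniol and, if you can, the prenylated quinol intermediates. This tells you whether you need more cells or more product per cell, and you may find you have been harvesting early.

Over the next ten days, screen about a dozen conditions in triplicate baffled flasks filled to 10 to 20%. Compare rich and defined media, 2% and 4% glucose, buffering near pH 6, and a shift from 30 to about 24 °C after growth, which often helps plant enzymes fold. Include tyrosine at 0.5 to 1 g/L for the head group, and a higher carbon-to-nitrogen ratio for more droplet storage. Keep selection on if the genes are on plasmids. Then combine the winners with daily glucose or ethanol feeds, or a fed-batch run if you have a fermenter.

Start the tag changes in week one. Four strongly expressed fusions may compete for droplet surface and yield less than one well-chosen fusion. Keep the tag only on the enzyme with the most hydrophobic substrate, trying the cyclase and, if present, the final methyltransferase in separate strains with the same promoters. Co-anchoring costs yield in some pathways and not others, so compare these with your current strain and, ideally, an untagged one. Blot a droplet fraction against whole lysate too. If a fusion is more abundant on droplets when anchored alone, that suggests crowding.

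If you have time, make one further genetic change chosen from the time course. If homogentisate accumulates, often browning the medium, with little geranylgeraniol, add truncated HMG1 and a GGPP synthase. If both accumulate, add a copy of the prenyltransferase. If quinols build up, boost the cyclase or methyltransferase that consumes them. If homogentisate is scarce and tyrosine helps, add feedback-resistant ARO4 and ARO7. Leave the droplet tag off these additions at first.

Keep the last week for three independent repeats of your best strain and medium beside the original condition, reporting both mg/L and mg/g dry weight. Extract in dim light with an antioxidant and check spike recovery, since incomplete lysis and oxidation can hide product you already make.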